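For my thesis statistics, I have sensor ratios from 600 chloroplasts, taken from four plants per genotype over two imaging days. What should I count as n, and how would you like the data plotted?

Count plants, so n = 4 per genotype. Chloroplasts from the same plant share its growth history, sensor expression and mounting, so treating all 600 as independent would give misleadingly small P values. They are still useful because they make each plant's estimate more precise.

1. Calculate a background-corrected ratio for each chloroplast, applying the same exclusion rules for dim or saturated objects throughout. Log transformation usually helps because ratios tend to be skewed.

2. Reduce these to one value per plant. Average within each cell or field first, then across fields, so that one crowded image doesn't dominate.

3. Account for imaging day. If both genotypes were imaged on both days, fit a linear model to the plant values with genotype and day as fixed effects. If you imaged the same plants twice, average their two daily values, and n is still four. If each genotype had its own day, no test can separate genotype from day, and you need another session with them side by side.

4. Report the genotype difference, or fold change, with its 95% confidence interval and exact P value. For two genotypes with days averaged, Welch's t test is fine. Avoid Mann-Whitney, which with four per group reaches two-sided P < 0.05 only if the groups don't overlap at all.

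For the figure, I'd use a SuperPlot. Put genotype on the x axis, show chloroplasts as small, faint points, and overlay the four plant means as large symbols, coloured by plant and shaped by day. Calculate the overall mean and confidence interval from those plant means. The legend could read, "n = 4 plants per genotype, with 600 chloroplasts in total imaged over two days. Statistics were calculated on plant means."

A mixed model with cells nested within plants is a good alternative if sampling was very uneven, though it will usually give a similar answer. If the result is inconclusive, an independently grown batch of plants will help far more than extra chloroplasts.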